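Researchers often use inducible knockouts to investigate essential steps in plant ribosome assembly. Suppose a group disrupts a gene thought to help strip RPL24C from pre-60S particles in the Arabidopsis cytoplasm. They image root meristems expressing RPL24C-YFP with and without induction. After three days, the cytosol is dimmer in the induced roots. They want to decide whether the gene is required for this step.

**1. Does the dimmer cytosol show that RPL24C is still being released?**

No, because dimming also occurs when release is blocked. The expectation of brightening comes from yeast and human cells, where the equivalent protein is mainly nuclear to begin with. In Arabidopsis meristems, RPL24C-YFP is already about equally bright in cytosol and nucleolus. An image adds free and bound molecules together, so it can show an overall loss while more protein is stuck on particles. Whether the loss reflects lower synthesis, degradation or the tag is unknown.

**2. What should the group image, and how should they score it?**

They need a shuttling factor that is normally scarce in the cytosol and cannot leave the particle until RPL24C does. N-terminally tagged YFP-NOG1-1 is the first choice. BUD20-YFP is an alternative with only qualitative support.

They should inspect uninduced roots and reject any reporter whose cytosol rivals its nucleolus. Next, they should image induced and control meristems at about three days with identical settings, ideally recognizing knockout cells by loss of a second fluorescent tag on the target.

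The score is the increase in mean cytosolic intensity after background subtraction. They may add (cytosol − background)/(nucleus − background), remembering that nuclear loss alone raises it. The imaging evidence is thin and establishes only a direction, so their threshold must come from variation among their own control roots.

**3. What would make a positive result convincing?**

Leptomycin B at 10 µg/mL should hold the reporter in seedling nuclei, as expected of a shuttling protein. Retention then needs a direct test, because the release order is borrowed from yeast and other maturation faults might move the reporter. The group should harvest callus six days after induction, isolate cytosolic 60S fractions on sucrose gradients, and analyse them by mass spectrometry. After normalization to total signal, RPL24C, NOG1-1 and BUD20 should all exceed control levels.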